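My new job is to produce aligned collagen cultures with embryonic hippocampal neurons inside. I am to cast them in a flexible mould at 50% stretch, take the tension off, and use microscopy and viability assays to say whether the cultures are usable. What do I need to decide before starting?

Above all, I must decide when the tension comes off. If I give the gel half an hour at room temperature, most neurons will look alive two hours later, yet few will make it to day 3. Nobody knows whether to blame the delay or the release. Letting go at roughly five minutes, once short fibrils exist, gives both alignment and survival, so I'll do that. My verdict will wait for day 3 live/dead and metabolic results, set beside an unstretched gel that stood for only five minutes.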